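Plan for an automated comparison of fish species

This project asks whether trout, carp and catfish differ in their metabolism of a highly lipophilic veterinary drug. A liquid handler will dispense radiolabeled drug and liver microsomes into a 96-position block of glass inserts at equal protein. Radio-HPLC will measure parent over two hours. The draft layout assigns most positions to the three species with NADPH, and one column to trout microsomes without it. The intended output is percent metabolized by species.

The layout will be revised to give every species its own replicated no-NADPH wells at each time, alongside microsome-free blanks. Equal protein and glass inserts can still leave preparations tens of percentage points apart in non-metabolic loss. The trout column could thus manufacture all the turnover attributed to carp or catfish. Support for this effect is limited, and the added wells will show whether it occurs in these fish.

All wells will be extracted alike, with recovery checked against the dose from time zero onward. Percent depletion within a species will equal 100 × (parent without NADPH − parent with NADPH) / starting parent. Values within replicate scatter will be labeled unresolved.

When background or scatter rivals depletion, we will use metabolite peaks verified with authentic standards and corrected for background, including stock impurities. Minimum percent conversion will equal 100 × summed metabolite moles / starting parent moles. Rates will come from linear product formation, and large shortfalls will be reported as unexplained loss.

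Any species lacking both its own control and metabolite data will be listed by parent recovery alone, with metabolism undetermined and no preliminary figure.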